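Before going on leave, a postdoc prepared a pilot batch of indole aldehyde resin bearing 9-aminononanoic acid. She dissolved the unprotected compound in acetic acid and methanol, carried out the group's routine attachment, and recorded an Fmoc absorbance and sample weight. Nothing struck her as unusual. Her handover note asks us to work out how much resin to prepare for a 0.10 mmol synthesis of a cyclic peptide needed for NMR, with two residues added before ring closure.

Most people would convert her absorbance to a loading and scale up the same preparation. The arithmetic would be sound, but the routine uses trimethyl orthoformate to remove water. Although that seems sensible in acid, a large excess of 3 Å molecular sieves can be expected to load roughly three times as much. Copying her batch could therefore triple our resin consumption.

Her solvent was a good choice, so we should keep it and repeat the reductive amination on 150 mg of resin (about 0.12 mmol). Take 20 equivalents of amino acid fully into solution in 7.5 mL of glacial acetic acid. Pour this onto the resin and 5 g of sieve beads in 5 mL of anhydrous methanol. Lay the 50 mL polypropylene tube flat and shake for 18 hours at 37 °C.

Transfer the suspension away from the sieves, passing its supernatant back over them until the resin is recovered. Add 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol and stir for another 18 hours at room temperature. This releases hydrogen and potentially HCN, so vent it in a fume hood and send the liquids to cyanide waste.

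Rinse off all dust with methanol and dry until the weight is steady. Swell in DMF, give it 2 hours with 3 equivalents of Fmoc-OSu and 9 of DIPEA, and wash with DMF, methanol and generous dichloromethane. Follow with 2 equivalents of trityl chloride and 10 of DIPEA in dichloromethane for 18 hours, then wash and dry. Ahead of cyclization, the trityl comes off in 1 hour with acetic acid/methanol/triisopropylsilane (80:15:5).

Deprotect a weighed portion with piperidine and read at 301 nm in a 1 cm cell. The loading L, in mmol/g, is absorbance × volume (mL) × dilution / (7.8 × sample mass in mg), and she needs 0.10/L grams.

Use the measured L, because the expected gain has slender support and may depend on chain length. Her pilot provides a ready comparison. A nine-carbon linker is long enough to make closure plausible, but confirm that on a small sample.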